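Does passing quality control mean that a protein changed only as intended? Restoring copper and zinc to the enzyme SOD1 gives full metal content and activity, yet can also oxidize cysteines, which may be why it then stops aggregating. Reactive treatments can reach beyond their targets, producing forms that routine checks cannot distinguish.

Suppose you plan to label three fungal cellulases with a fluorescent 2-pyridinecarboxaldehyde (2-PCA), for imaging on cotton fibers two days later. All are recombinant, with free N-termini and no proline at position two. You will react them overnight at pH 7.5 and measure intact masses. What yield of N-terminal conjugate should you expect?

Counting dyes, like counting metals, confirms an addition without revealing which groups reacted. Any misplaced single dye will make your yield look too high.

Expect no common figure, because conversion, selectivity and stability depend on each enzyme–reagent pair. A 2-PCA can form persistent adducts outside the terminus and lysines, so one dye does not establish the site. Whether cellulases are affected needs checking:

1. Screen two 2-PCAs and a triazolecarbaldehyde on each enzyme (50 µM protein, 100 equivalents, 37 °C, 23 hours).
2. Record spectra before and after 24 hours of dialysis at 4 °C.
3. If multiple labeling persists, map the singly labeled fraction or change reagent.
4. Continue dialysis to imaging day, and choose by the correctly placed single dye remaining.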